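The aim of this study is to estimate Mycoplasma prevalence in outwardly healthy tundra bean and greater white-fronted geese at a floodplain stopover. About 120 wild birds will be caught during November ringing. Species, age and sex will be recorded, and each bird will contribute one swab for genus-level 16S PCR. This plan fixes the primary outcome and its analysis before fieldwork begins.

The primary outcome will be a positive cloacal swab, taken from the lining 1–2 cm inside the vent. Mycoplasmas occupy this site even in well, free-living geese, so conventional throat sampling could make carriage by most birds look like carriage by a few percent. Prevalence will equal positives divided by birds tested, per species and site, with inhibition monitored by an internal control. Because supporting evidence is sparse, any fresh hunted carcasses available will be swabbed at both sites, and the numbers positive at each site alone will be compared.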